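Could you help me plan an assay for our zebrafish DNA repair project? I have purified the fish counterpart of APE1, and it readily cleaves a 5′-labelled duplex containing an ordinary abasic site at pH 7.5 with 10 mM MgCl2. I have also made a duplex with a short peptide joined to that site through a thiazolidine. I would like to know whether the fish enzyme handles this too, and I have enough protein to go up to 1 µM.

Change the magnesium before spending that protein. Human APE1 barely cuts this kind of adduct in your buffer even at micromolar levels, yet about 20 nM saturates incision at low magnesium. That may not transfer to zebrafish, so test it directly.

1. Run your usual buffer beside 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Give both 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Allow for EDTA in your stocks, which could bind all that magnesium.
2. Anneal cold just before use, since duplex formation speeds reversion to abasic DNA.
3. Titrate 0.1–600 nM enzyme at 30°C, sampling over 40 minutes. Once the rate plateaus, incubate longer.
4. Measure loss of the adduct band on 20% urea-PAGE against no-enzyme and 10 mM EDTA controls. Include abasic and undamaged duplexes.
5. Repeat with a 3′ label. A fragment running more slowly than the ordinary abasic product shows that the cut DNA retains its peptide.

Call the adduct resistant only if both buffers fail with excess enzyme and long incubation while the abasic control is cut.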